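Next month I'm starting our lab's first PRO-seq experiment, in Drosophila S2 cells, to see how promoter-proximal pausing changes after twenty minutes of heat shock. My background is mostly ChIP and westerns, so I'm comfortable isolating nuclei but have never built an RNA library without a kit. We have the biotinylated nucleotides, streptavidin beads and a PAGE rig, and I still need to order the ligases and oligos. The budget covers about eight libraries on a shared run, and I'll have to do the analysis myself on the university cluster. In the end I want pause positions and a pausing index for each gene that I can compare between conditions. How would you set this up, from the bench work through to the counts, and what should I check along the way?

I'd run three biological replicates per condition and spend two libraries on a pilot. Follow Mahat and colleagues' 2016 Nature Protocols method, or qPRO-seq if cells or time are short.

- Order T4 RNA ligase 1, RppH, polynucleotide kinase, reverse transcriptase, RNase inhibitor, UMI adapters, and RT and indexing primers.

- Shock 10–20 million cells at 36.5°C by adding prewarmed medium, then chill and isolate nuclei quickly. Add a fixed 1–2% of mouse nuclei for normalisation, because transcription falls globally. Confirm Hsp70 induction by qPCR.

- Run on for three minutes at 30°C with sarkosyl and all four biotin-NTPs for base resolution. Extract, then fragment in 0.2 M NaOH for ten minutes on ice.

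- Neutralise, capture on beads, ligate the 3′ adapter, recapture, decap, phosphorylate, ligate the 5′ adapter, recapture and reverse transcribe. Titrate PCR cycles and remove adapter dimers by PAGE.

- Request 25–30 million read pairs each. Trim, align to both genomes, deduplicate and count only RNA 3′ ends, checking strand orientation.

Controls should peak about 20–60 bases downstream of starts. Call the reproducible maximum as the pause, and divide density over the first 100 bases by body density from +300. End that window within about 10 kb, since distal polymerases may predate the shock. Compare both counts separately too, because emptying bodies alone raises the index.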